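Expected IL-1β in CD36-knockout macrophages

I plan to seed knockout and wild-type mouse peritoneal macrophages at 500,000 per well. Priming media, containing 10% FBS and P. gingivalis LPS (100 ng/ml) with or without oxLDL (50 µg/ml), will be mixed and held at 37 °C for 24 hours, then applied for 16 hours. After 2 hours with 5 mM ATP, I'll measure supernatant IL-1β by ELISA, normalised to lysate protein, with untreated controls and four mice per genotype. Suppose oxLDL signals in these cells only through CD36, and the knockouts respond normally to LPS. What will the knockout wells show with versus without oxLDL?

Without CD36, oxLDL cannot signal under your assumption, but equal IL-1β also requires both wells to receive the same active LPS dose. Your premixing step puts that in doubt. Lipoproteins bind LPS and mask its lipid A, and 24 hours at 37 °C with serum transfer proteins gives ample opportunity. Oxidised phospholipids can also interfere with LPS delivery through LBP and CD14. Neither process needs CD36.

The effect could well be substantial. OxLDL is in 500-fold mass excess over LPS and adds considerably to the modest lipoprotein content of 10% FBS. P. gingivalis LPS is also a fairly weak agonist, so 100 ng/ml is unlikely to leave much spare stimulus. Weaker priming means less pro-IL-1β for ATP to release, and normalising to lysate protein will not correct that.

I therefore expect the knockout wells to show less IL-1β with oxLDL than without, although the size of the drop needs measuring. That would not demonstrate CD36-independent signalling. To separate the effects, add an arm in which cells receive oxLDL first, are washed, and then receive LPS alone. The knockout difference should largely disappear. Testing the premixed media on a TLR reporter line would check directly for lost LPS activity.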